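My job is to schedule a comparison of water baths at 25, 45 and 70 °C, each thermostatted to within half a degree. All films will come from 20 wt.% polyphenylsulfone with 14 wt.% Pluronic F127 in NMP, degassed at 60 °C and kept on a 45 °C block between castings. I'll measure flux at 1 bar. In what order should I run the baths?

Bath drift would be most people's worry, but the thermostats deal with it. Any running order, though, presumes a stock that stays the same while it waits, and mine is to wait warm. If heating makes a blend less miscible, the stock goes on separating throughout the session.

On that block, early and late films could draw on different proportions of two phases. Running the baths in sequence would disguise this as a bath effect, and shuffling would merely turn it into noise.

No lower block setting will rescue me, since this polymer loading with 10–15 wt.% F127 is demixed anywhere between 20 °C and about 200 °C. After degassing I'll cool and remix it, then put it sealed at about −16 °C, initially overnight. It gets a few hours on the bench to reach 20–25 °C, and should then be clear, though only metastable. I'll first use an aliquot to measure how long the slow return of haze takes. Then I'll cast in sets of three, one film per bath in random order, each set within that time and with stock, plate and blade unheated.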